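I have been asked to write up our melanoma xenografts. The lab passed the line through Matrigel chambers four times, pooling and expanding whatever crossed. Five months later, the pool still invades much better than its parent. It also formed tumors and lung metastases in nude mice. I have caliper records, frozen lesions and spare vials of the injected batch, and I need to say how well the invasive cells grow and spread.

First I need to know which cells grew. A pool can stay invasive for months while retaining many parental-like cells, and those could have produced nearly every lesion. I will compare parent and pool by DNA content and copy number to find a heritable marker, then measure the selected cells' share of the inoculum and of the human cells in each tumor and metastasis. A second marker will confirm ancestry. I will credit only the populations I recover. Until then, I can write only that the pool formed tumors and spread.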